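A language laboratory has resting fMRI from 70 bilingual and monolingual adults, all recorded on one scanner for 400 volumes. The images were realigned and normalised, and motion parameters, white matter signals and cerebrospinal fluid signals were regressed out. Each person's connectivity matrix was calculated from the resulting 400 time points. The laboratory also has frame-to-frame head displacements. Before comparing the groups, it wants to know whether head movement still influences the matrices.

A connectivity value arises as the correlation between two regional time series. Write each series as neural signal plus residual artefact. Movement disturbs many regions together, so their artefacts covary and shift the correlation. If denoising leaves this contribution behind, connection strength will tend to vary across people with how much they moved.

Movement over T frames is summarised as mean framewise displacement, m = (d₂ + … + d_T)/(T − 1), where each d is the displacement from the preceding frame.

Now suppose bad frames were deleted. The average over retained frames would omit the worst movements, and each correlation would rest on a different amount of data. Two people could share the same m while one had far noisier or more biased connectivity. We would then also need to test the number of frames removed and the proportion retained.

Here, however, every matrix uses all 400 volumes. Everyone has zero frames removed and a retained proportion of one. These constants cannot explain differences between people, and m includes even the largest movements. The usual check against mean displacement, called QC-FC, therefore follows directly.

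1. Calculate m for each of the 70 adults.
2. For each connection, correlate its strength with m across adults. These correlations form the observed distribution.
3. Shuffle m among adults and recalculate, repeating many times. Shuffling breaks any real association and so gives the null distribution.
4. Scale both distributions to unit area and calculate their overlap, ∫ min(observed density, null density) dr. Aim for over 95%, which is a convention.
5. If overlap falls short, reconsider denoising, inspect for corrupted images, failed normalisation and extreme motion, and repeat.
6. Settle these choices and report the overlap before comparing language groups.

A pass indicates little widespread linear association with movement, although individual connections may still be affected.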